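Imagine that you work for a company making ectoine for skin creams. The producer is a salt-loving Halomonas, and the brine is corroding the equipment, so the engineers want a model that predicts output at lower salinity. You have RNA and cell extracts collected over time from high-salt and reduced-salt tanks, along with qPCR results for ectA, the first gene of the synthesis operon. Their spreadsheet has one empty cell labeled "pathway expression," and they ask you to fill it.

Whatever you type there will feed every forecast, and so far you know only about ectA. It could hold steady while ectB rises and ectC falls, because being transcribed together does not guarantee that their RNA levels change together. So go back to those samples. Measure every gene in the cluster at every time, calculate a separate fold change and confidence interval for each, and compare the curves with ectoine per cell, allowing for a delay. If the genes agree, one expression term is defensible. If they disagree, give the engineers separate curves and tell them which ones follow the product.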